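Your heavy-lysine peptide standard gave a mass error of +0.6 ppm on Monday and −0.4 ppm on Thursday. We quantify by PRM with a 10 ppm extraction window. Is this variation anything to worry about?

No, that is normal day-to-day variation, and you can carry on with your current method. Both readings are within 1 ppm of the theoretical mass, which is very good performance for a high-resolution instrument. Small changes in room temperature, ion population and time since calibration easily account for a 1 ppm difference.

Your extraction window has plenty of room. At m/z 800, the change between Monday and Thursday is only 0.0008 m/z, against a tolerance of 0.008 on either side at ±10 ppm. Even if your software treats 10 ppm as the total width, giving ±5 ppm, you are comfortably inside it. Calibration drift also moves the light and heavy peptides together, so their ratio should be unaffected.

Since PRM quantifies fragments, those are the mass errors to watch if the numbers you quoted are for the precursor. Skyline can display them across replicates. Weak fragments usually scatter a little more than strong ones, so I would keep the 10 ppm window unless you have an interference to remove.

Keep to your usual calibration schedule, and log the standard's mass error, retention time and peak area with each batch. I would recalibrate early if the error stayed beyond about 3 ppm or climbed steadily over several runs. For confidence in the quantification itself, look for coeluting light and heavy peaks, consistent relative fragment intensities, around ten points across each peak, and replicate ratios with a CV below about 15–20%.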